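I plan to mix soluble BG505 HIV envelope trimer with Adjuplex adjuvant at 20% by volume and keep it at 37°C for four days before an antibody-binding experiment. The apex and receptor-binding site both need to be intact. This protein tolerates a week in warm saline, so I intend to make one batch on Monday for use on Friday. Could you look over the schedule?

Your stability figure comes from saline. In warm Adjuplex, BG505 loses all detectable apex and receptor-site binding within three days. ISCOMATRIX adjuvant preserves only about half over a week.

Cross-link 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature. Quench with 50 mM glycine, pH 7.5, remove open forms on an F105 antibody column, and repurify by size exclusion. Treated BG505 lasts a week in either adjuvant, although treatment can lower some binding. Rehearse your four-day hold, and use the formulation that keeps both sites and its native-gel trimer band.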